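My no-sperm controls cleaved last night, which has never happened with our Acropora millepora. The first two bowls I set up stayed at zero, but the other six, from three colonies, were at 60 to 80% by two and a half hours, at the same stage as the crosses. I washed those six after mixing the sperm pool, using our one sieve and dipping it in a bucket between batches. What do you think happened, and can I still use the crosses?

You most likely carried sperm into those six bowls on the sieve, in the rinse bucket or on your hands. They were washed after you mixed the pool, and a shared bucket soon becomes a sperm suspension. Keeping pace with the crosses also suggests they were fertilised at about the same time. Selfing is usually low in A. millepora, and would hardly jump to 60 to 80% in three colonies at once.

The crosses are fine for settlement or rearing work that only needs mixed larvae, provided they develop normally. I wouldn't use them for fertilisation rates, compatibility or anything needing known fathers, unless those eggs were handled before the pool was mixed and have their own clean control. For irreplaceable families, preserve tissue from every spawner and 20 to 30 larvae per cross and cleaved control in ethanol for genotyping. Non-maternal alleles in the controls would confirm contamination.

For the next spawn, which could be tonight:

1. Give each colony its own labelled sieve and pipettes. PVC pipe and 100 µm mesh make quick spares. If you must share, soak the sieve in fresh water for a few minutes to kill sperm, then rinse in seawater.
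2. Replace the bucket with poured rinses of filtered seawater, drawn before spawning starts.
3. Wash eggs three or four times and cover the controls before pooling sperm, ideally with someone else handling it.
4. Set up a second control per colony at the very end, to catch carryover.
5. Add a selfing bowl per colony at about a million sperm per mL, and score everything at three hours and again at six.

To test the explanation directly, put one spare batch of clean eggs through last night's sieve and bucket routine. If only that batch cleaves, you have your source. If a colony's selfing bowl cleaves heavily, drop it as a mother, and if all the controls still cleave, replace your seawater supply.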